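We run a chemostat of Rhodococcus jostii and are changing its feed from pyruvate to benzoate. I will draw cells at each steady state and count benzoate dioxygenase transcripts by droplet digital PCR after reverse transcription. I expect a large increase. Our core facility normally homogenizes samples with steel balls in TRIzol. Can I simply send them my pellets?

Prepare the RNA yourself. Digital PCR cannot count templates lost during extraction, and steel balls mostly leave Rhodococcus RNA unreleased or broken. Its waxy wall does yield dependably to plenty of lysozyme. Suspend roughly 10 mg of drained cells in 100 µL of a 40 mg/mL solution, without detergent, and hold at 37 °C for an hour. Continue with a silica kit's lysis buffer and column, then DNase. Avoid TRIzol, which tends to fail even after digestion. Check a trial reactor sample for clean ribosomal bands before collecting the series.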